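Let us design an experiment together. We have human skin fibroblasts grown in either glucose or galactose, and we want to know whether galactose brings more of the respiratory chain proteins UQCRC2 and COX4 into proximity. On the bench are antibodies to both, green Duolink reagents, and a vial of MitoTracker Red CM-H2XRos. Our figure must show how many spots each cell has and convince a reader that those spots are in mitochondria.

Most of you would put everything on one coverslip. However, loading this dye before fixation can cost you spots. Treating both groups alike is no guarantee, because membrane potential governs uptake and may differ between the sugars. The evidence is limited, and the size and cause of the loss are unknown.

So give each job its own coverslip. For each medium, in every repeat, seed one for counting and one for localization. Only the second receives MitoTracker, at 500 nM for 30 minutes. Keep the negative controls undyed as well. Fix everything in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and run the assay side by side.

On the counting coverslip, project stacks through entire cells, use a shared threshold set from the negatives, and divide spots by nuclei. On the other, examine single planes, because projection can invent overlap.

Finally, might galactose simply produce more mitochondria? Measure their volume in the stained cells, or use immunofluorescence if potential differs. If content changes, report counts per unit of mean content too.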